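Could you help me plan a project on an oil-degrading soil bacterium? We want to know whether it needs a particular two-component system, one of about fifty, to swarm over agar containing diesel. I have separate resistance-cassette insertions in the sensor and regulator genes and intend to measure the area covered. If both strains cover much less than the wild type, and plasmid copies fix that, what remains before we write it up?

You still need a strain disrupted in both genes. A single insertion can leave one protein without its partner, and rescue cannot separate that from loss of signalling. With one Burkholderia pair, both singles swarm badly while the double swarms well. Whether your degrader does this is unknown, but one extra strain could reverse your conclusion.

First, obtain two independent double isolates and choose the smallest loss of area you would care about.

Next, run them with both singles and the wild type on one batch of diesel agar, photographing while there is still room to spread. A normal result needs a confidence interval that excludes your chosen loss.

Then complement whichever strains are defective, under selection and with empty-vector controls. If only the singles fail, return each gene alone to the double and see whether the defect reappears before blaming the leftover protein.

Write "required" if the double fails and both genes rescue it, and "dispensable on this medium" if it matches the wild type. If you cannot build it, describe only what each insertion does.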